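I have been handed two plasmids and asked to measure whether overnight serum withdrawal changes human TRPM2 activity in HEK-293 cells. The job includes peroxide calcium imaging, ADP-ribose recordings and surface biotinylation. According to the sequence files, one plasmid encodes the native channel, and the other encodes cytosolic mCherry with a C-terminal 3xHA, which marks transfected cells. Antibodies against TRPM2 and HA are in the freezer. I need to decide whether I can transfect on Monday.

Seeing 3xHA in a TRPM2 project makes me check which protein carries it. Fused to the human channel's C-terminus, it would leave surface delivery intact while wiping out most of the peroxide response and much of the ADP-ribose current. I would then cut it back to one HA with a stop directly behind it, which largely repairs the channel.

Here the repeats are on mCherry, a separate protein. TRPM2 ends at its own last residue, and its sensitivity to that fusion gives me no reason to distrust a tagged marker. I can use both plasmids as supplied.

I will split each transfection between normal and serum-free medium, with marker-only cells as background controls. I will measure Fura-2 responses to H2O2 in red cells, then patch with the same ADP-ribose and calcium concentrations in every group and divide peak current by capacitance. Anti-TRPM2 will show surface abundance, while anti-HA will tell me whether cytosolic protein has contaminated the biotinylated fraction. Monday's transfection can go ahead.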